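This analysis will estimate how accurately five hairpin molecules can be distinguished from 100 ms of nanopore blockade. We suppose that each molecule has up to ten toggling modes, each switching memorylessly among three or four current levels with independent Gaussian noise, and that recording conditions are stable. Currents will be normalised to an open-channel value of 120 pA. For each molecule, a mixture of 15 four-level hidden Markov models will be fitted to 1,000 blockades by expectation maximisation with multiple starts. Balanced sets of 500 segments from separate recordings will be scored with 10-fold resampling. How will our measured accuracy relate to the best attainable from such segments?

The models are capped at four levels and 15 components, which would cost accuracy if the signals contained structure beyond those limits. Under our assumptions they do not. Fifteen components can cover ten modes, four states can represent three or four levels, and memoryless switching with independent Gaussian noise is exactly what these models describe. Spare components can duplicate a mode or take negligible weight.

Assigning each segment to the molecule with the highest likelihood therefore approximates the optimal classifier for balanced classes. A thousand blockades per molecule should estimate all but the rarest modes well, multiple starts reduce the risk of poor local fits, and separate test recordings prevent overfitting from inflating the score.

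We will read the measured accuracy as a close estimate of the best attainable from 100 ms, falling slightly below it on average because training is finite. Sampling error for 500 segments is roughly one to two percentage points. Remaining misclassifications will mainly reflect real overlap between the molecules' signals over that interval.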